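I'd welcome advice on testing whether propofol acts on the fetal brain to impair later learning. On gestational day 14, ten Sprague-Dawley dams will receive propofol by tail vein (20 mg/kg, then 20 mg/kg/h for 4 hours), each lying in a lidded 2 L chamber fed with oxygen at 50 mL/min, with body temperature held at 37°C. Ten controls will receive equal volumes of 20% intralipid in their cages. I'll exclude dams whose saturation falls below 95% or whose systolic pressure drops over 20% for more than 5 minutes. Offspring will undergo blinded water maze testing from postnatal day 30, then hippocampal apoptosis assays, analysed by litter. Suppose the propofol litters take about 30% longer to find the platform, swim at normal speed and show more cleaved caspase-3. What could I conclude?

Consider what each dam breathes once the lid closes. A sedated rat produces roughly 4 to 6 mL of carbon dioxide per minute, and you are flushing with only 50 mL/min. Without an absorber or substantial leaks, chamber CO2 will approach roughly 8 to 12%, getting most of the way there within the first hour. Propofol also blunts her ventilatory response, so she and her fetuses would spend about three hours markedly hypercapnic and acidotic. That could plausibly affect brain development by itself.

Your exclusions would probably miss this, because oxygen keeps saturation high and hypercapnia can sustain blood pressure. Meanwhile, the controls breathe room air. The treated dams' high oxygen exposure is another unmatched factor, though probably a smaller one, since fetal oxygen tension rises only modestly.

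You could conclude that the whole procedure impairs maze performance without slowing swimming and increases an apoptotic marker, but you could not attribute that to propofol, still less to its direct action on the fetal brain. Before starting, raise the flow to roughly 1 to 2 L/min, monitor chamber CO2, and give controls the same chamber and gas, ideally about 30% oxygen. Confirm normal arterial PCO2 and pH in pilot dams, supporting ventilation if needed.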